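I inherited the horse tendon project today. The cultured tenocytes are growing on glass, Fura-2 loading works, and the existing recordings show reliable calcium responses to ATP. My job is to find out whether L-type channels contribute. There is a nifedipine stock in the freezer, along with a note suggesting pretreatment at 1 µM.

Each trace reflects everything the cells have encountered, including drugs added before imaging. Nifedipine alone raises Ca²⁺ in some non-excitable cells at this dose, so pretreatment could fake inhibition. I don't know whether tenocytes do this.

I'll start by swapping 50 mM NaCl for KCl. If ATP-responsive cells ignore that, L-type involvement is doubtful. If they respond, I'll take fresh coverslips, record two untreated minutes, and keep imaging through ten minutes of nifedipine, with vehicle runs alongside. I'll add ATP only if the trace stays flat. A rise means I need another blocker, checked identically.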